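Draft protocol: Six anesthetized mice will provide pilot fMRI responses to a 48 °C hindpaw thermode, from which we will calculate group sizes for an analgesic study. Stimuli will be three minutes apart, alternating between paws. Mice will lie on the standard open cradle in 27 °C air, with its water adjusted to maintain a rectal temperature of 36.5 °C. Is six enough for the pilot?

Comments: Paw sensitization is the obvious worry, but the spacing and alternation address it reasonably. Before counting animals, notice that one surface supplies all the warming. Heat escaping from a whole body can only be replaced through a small area if that area is much hotter than the core.

Here that area is the belly. Its nociceptors may fire throughout the scan and damp the paw response, although this is untested in fMRI. Your group sizes could then rest on an understated response.

Such cradles can put ventral skin at a noxious 44–47 °C while the back stays near 35 °C. Before the pilot:

1. Calibrate fiber-optic probes in the magnet.
2. At stable rectal temperature, record contact temperatures separately over the pipes, at mid-trunk and at the front.
3. If any exceeds about 39 °C, use a grid in a chamber with 36 °C air.
4. Confirm that rectum, back and belly stay within 0.5 °C of target.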